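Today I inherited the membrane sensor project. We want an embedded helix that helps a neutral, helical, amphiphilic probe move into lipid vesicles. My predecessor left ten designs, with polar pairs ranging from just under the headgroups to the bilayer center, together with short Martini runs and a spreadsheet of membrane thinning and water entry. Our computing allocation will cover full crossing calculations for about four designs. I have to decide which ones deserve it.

What changes across these designs is depth, so I cannot simply sort the spreadsheet. Water entry is greatest for residues partway in, yet the barrier generally goes on falling toward the center. A central polar pair leaves fewer lipid tails in the core without wetting it, and that loss itself appears to ease crossing. Above all, then, I need to count tails.

First I will extend every run to at least a microsecond, with replicas, and add a polyleucine reference in an identical bilayer. Anything that slips out of the transmembrane state is dropped.

Next comes T, the mean number of tail beads no more than 2.0 nm from the helix laterally and 0.5 nm from the midplane vertically. I also want W, the mean number of water beads within 2.5 nm laterally and 2.0 nm of the midplane. For off-center pairs, I will look at each leaflet separately. If our membrane or model differs from the symmetric Martini 2 setup behind these cutoffs, I must recheck them.

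Then I will plot T(reference) − T(design) and W(design) − W(reference) against depth. The counts may shift by only a few percent, so both plots need replica error bars. Tail loss sets the order, and water separates designs that look alike. Where neither resolves them, I take the deeper pair. Dryness is no reason to cut a central design.

The evidence for this ranking is narrow, and labs disagree about how well it works. I will therefore spend the allocation on my top three plus the wettest remaining design as a contrast. Since the probe never changes, its transmembrane free energy relative to its adsorbed state offers a cheaper check.

Finally, I should flag differences in aromatic content or polar patch compactness, because neither count sees direct helix–probe attraction. A charged, nonhelical or pore-forming probe would need fresh validation.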